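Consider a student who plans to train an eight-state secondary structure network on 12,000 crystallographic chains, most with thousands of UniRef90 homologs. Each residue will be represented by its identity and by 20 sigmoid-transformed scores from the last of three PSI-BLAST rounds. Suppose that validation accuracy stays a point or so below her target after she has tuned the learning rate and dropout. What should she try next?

Her tuning leaves one inherited choice untouched, namely how far from each query the evidence is collected. Sensitivity to remote resemblance and fidelity to an individual are different standards. An average over a more diverse group can improve the former while sacrificing the latter.

In this case the group is the alignment, and the individual is the chain whose residues are labelled. Late additions may have gained a helix or shortened a strand, and probably make the profile less informative at those positions. She could spend weeks enlarging the network to make up for a shortfall that began in the search.

The next experiment should use earlier profiles. Accuracy can decline round by round, while rounds 1 and 2 in combination can exceed round 3 by enough to close her gap. Because the advantage is not found consistently between laboratories, she must measure it in her own network.

She should rerun with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and export with `-out_ascii_pssm`. The two raw log-odds blocks give 40 profile features to place beside the residue identity. With several seeds per input, she should compare this stack against each early round and her original features, bootstrapping over validation chains. Removing the sigmoid may bring a slight gain and needs its own comparison. Having chosen, she should evaluate once on chains below 25% identity to all those used in training and validation.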